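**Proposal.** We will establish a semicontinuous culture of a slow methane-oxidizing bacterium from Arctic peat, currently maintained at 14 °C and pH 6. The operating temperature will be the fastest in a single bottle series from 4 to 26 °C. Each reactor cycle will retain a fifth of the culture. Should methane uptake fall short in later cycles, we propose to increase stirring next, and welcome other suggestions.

**Review.** The set point for an open-ended process is being taken from the few generations of a single batch. Tests that short can miss harm that compounds, as heat damage probably does. The screen may thus select too warm a setting, with the retained fifth passing ever weaker cells to each cycle. Falling uptake would then be wrongly blamed on gas transfer.

There is precedent in a cold-adapted ammonia oxidizer, which can grow fastest initially at a temperature it cannot sustain and keep slowing beyond its second passage. Whether this methane oxidizer does so is unknown, but I would check before altering the stirring.

Retain the 14 °C stock, and use it to start triplicates at the chosen temperature, 2–3 °C either side, and 14 °C. Run at least three passages, transferring a fifth after equal methane consumption. If temperature is responsible, the warmer lines should fall progressively relative to the control. Allow around a year if the cold end is required, and operate the reactor at the fastest temperature that gives repeatable rates across passages.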